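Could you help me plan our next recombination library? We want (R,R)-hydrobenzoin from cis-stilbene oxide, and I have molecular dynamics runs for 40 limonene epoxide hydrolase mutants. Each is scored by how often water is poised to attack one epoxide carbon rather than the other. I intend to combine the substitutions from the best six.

Choose those six again before combining anything. With phenyl groups on the reacting carbons, counting attack poses can predict selectivity no better than chance, apparently because the deciding clashes and ring alignment emerge only at the transition state.

For every mutant you can afford, including low scorers, cut a 300–350 atom active-site cluster and optimize both competing transition states with dispersion-corrected density functional theory. Rank by E(unwanted) − E(wanted), and recombine mutants with large positive gaps and accessible barriers. This approach has had little validation, so first confirm that it reproduces known mutants of opposite preference.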